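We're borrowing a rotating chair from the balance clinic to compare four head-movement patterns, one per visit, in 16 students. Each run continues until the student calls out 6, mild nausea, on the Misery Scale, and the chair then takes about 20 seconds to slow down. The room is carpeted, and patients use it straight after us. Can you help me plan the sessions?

Change your endpoint first. Mild nausea gives no reliable warning period, and even a student who seemed stable could vomit before the chair stops. Brake at the first rating of at least 4, and have changes called out instantly. If you need 6, arrange consent, basins and cleaning time on the assumption that around four of your 16 will retch or vomit across their visits. That quarter is a tentative figure borrowed from linear motion, and earlier braking is unproven, so try your rule in a pilot that keeps watching students afterwards.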